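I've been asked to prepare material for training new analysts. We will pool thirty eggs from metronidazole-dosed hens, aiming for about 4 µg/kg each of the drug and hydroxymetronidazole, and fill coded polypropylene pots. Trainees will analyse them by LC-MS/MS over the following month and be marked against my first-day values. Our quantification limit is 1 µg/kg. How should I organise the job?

What strikes me is that the answer is fixed on one day and tested weeks later. Anything left in a reactive mixture can dwindle in between, so the original value may stop describing it.

Vaccine researchers meet this with HIV envelope proteins. These survive well in warm buffer, yet in one adjuvant they lose detectable antibody binding within days, for unknown reasons. So a steady bottle of standard would tell me little about residues surrounded by egg. If my pots decline, I'll fail competent trainees for reading low, especially those who come last.

Analogy can't tell me how cold is cold enough. The limited evidence for eggs says that refrigeration won't do: expect about 60% of the drug and 75% of the metabolite to go in a month at 4 °C, by an unknown route. I'd have roughly 1.6 and 1 µg/kg left, the latter right at our limit.

Both hold for a month at −20 °C. I'll homogenise and assay on arrival, freeze single-use pots that day, and check replicates against fresh standards before marking anyone. Each trainee will thaw one pot just before extraction.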